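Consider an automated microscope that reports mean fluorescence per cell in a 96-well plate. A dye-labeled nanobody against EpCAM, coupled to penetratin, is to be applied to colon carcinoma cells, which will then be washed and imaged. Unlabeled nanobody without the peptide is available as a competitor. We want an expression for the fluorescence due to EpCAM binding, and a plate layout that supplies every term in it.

Begin with what the camera collects. Let R be receptor-dependent signal, N be conjugate held elsewhere, and A be autofluorescence. Without competitor, the reading is:

T = R + N + A.

Let the competitor remove a fraction f of R and an amount d of N. The reading becomes:

B = (1 − f)R + (N − d) + A.

Subtracting gives:

T − B = fR + d.

The customary calculation sets f to one and d to zero. Incomplete competition pulls the difference below R, while any d pushes it up, so T − B need not even be a lower bound on R.

There is good reason to measure d. A radiolabeled anti-EGFR nanobody with L-penetratin is partly blocked by its peptide-free counterpart on nominally receptor-negative HEK293 monolayers, at 37 °C with picomolar tracer and micromolar blocker. Whether an EpCAM conjugate under imaging conditions does the same is not established, so the plate has to answer that.

On cells with no receptor, R is zero, and the same algebra gives:

T₀ − B₀ = d₀.

Combining the two lines yields:

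(T − B) − (T₀ − B₀) = fR + (d − d₀).

This equals R when competition is complete and both lines have the same displaceable background. The procedure follows from these equations.

1. Use verified EpCAM-free cells, ideally a knockout of the carcinoma line, so that R really is zero.
2. Image replicate wells of both lines with and without competitor, holding staining, washing and exposure constant.
3. Calculate both differences. If T₀ − B₀ exceeds well-to-well scatter, some displaceable fluorescence is independent of EpCAM.
4. If so, try the combined expression first. As it is an unvalidated correction, quote it as an estimate and keep T − B beside it as blockable fluorescence.

Reserve wells for T, B, T₀ and B₀ for each peptide and stereoisomer on the plate.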